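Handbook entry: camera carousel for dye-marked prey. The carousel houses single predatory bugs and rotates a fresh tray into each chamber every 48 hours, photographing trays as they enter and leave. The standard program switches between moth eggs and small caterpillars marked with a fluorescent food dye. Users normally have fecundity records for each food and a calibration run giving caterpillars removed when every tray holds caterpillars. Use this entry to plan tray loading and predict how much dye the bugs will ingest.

1. Compare fecundity on the two foods. If eggs support several times more, expect bugs to pass up most caterpillars between egg trays. They seem to manage on reserves, whereas the calibration animals were persistently undernourished.

2. Predict removal per caterpillar tray as r × B, where B is the calibration count. Use r = 0.3 for the standard program and 0.1 for trays holding both foods. This is the largest correction, since using B almost unchanged can overestimate feeding two- to threefold. If B is six, expect about two.

3. Predict dye intake relative to calibration as r × f, where f is the fraction of time caterpillars are accessible. The standard program gives about 15%, although the timer shows 50%. Inspect the carcasses, because counts track dye intake only if prey are drained equally completely.

4. Load the same surplus on every caterpillar tray, and rear enough for the full load. Unequal numbers would confuse diet with prey density.

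5. Assign chambers to eggs only, caterpillars only, empty trays only, and eggs alternating with empty trays. If bugs on the last program reproduce as well as those on the standard one, caterpillars are adding little nourishment. Begin half the alternating chambers on each food to balance order effects.

6. Run several cycles before committing to a design. Count live prey at every rotation, log bug deaths, and subtract losses in bug-free chambers, since the camera cannot tell an escape from a meal. Divide corrected removal per caterpillar tray by the caterpillar-only value to obtain your own r.

7. Measure r again whenever species or timing changes. The defaults rest on one feeding system, and suppression should weaken with longer intervals, similar foods, favored prey or small reserves.

8. Consult the counts before interpreting faint fluorescence or milder effects of treated prey, since both may simply reflect less feeding. Retain caterpillar-only chambers as the worst case, and do not assume that reduced exposure is harmless.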